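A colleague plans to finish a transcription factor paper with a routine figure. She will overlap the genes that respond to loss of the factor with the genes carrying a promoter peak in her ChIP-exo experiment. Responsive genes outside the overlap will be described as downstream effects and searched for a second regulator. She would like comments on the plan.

The figure could present direct targets as downstream effects and send her after a regulator they don't need. Sharp peaks do not guarantee a complete map. In the case of yeast Hap2/3/5, something like a third of occupied sites can go unreported, with nearby genes about as likely to need the factor as those at sites seen by both ChIP and footprinting.

Her overlap is good evidence wherever the peak covers a motif. For the remainder, she should first tally how many independently known targets her experiment detects, since an absence means more when few are lost. The most useful next step is to consult a second high-quality ChIP dataset for the lost targets and her motif-bearing responders. It can bring back most of the misses, although failing twice does not show that a site is vacant.

I recommend adding a candidate category for factor-dependent genes with a proximal motif, without claiming that the motif proves occupancy. Should known targets be missing from both datasets, she should footprint or mutate these motifs before describing the genes as downstream.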